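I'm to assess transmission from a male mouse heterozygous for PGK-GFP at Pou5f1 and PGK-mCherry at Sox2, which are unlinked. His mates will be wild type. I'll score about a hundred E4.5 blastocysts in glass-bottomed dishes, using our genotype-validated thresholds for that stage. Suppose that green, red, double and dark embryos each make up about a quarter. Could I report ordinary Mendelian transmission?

I'd be reading genotypes from markers inside regulated genes, and such markers can share their host's timing, probably through nearby enhancers or chromatin. PGK becomes visible around eight cells at Pou5f1, but only in blastocysts at Sox2. Among morulae, red carriers would therefore be hidden in the green and dark classes.

That distortion requires scoring before one of the onsets, and E4.5 is past both. Each colour should show in half the embryos, giving a quarter per class. I'll compare the counts with 1:1:1:1 by the usual chi-squared test and, if they fit, report them as consistent with Mendelian transmission.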